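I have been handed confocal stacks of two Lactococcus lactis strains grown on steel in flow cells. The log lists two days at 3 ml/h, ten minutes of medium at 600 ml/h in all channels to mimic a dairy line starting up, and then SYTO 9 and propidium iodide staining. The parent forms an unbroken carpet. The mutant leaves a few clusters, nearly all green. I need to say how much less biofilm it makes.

Could those clusters just be lying on the steel? I would worry if they had only experienced the slow feed, which leaves loose cells to inflate a weak strain's biomass. But every channel received two hundred times that flow before staining, and the parent stayed whole. The clusters have already shown that they are attached, and their staining indicates intact membranes. I need no further washing experiment. I will apply one thresholding rule, average biomass by channel, and report the ratio between strains as reduced biofilm, stating the flow history.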